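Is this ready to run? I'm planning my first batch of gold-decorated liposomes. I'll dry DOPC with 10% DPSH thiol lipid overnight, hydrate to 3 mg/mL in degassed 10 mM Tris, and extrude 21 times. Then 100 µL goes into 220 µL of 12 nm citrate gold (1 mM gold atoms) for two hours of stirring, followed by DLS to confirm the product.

Best answer. You have arranged for two colloids to stick once they collide, but have you checked that they will collide? Particles that stay dispersed by repelling each other also repel anything else of their own sign, especially with so few ions around.

Your liposomes fall into that category. DPSH has an anionic phosphate as well as its thiol, and citrate gold is negative too. Expect to end up with bare vesicles and loose gold, giving two DLS peaks and a Z-average about 15% below that of the vesicles alone.

So change the lipid film before you start. The thiol won't do the job unaided, and you need a positive membrane to bring the gold within bonding range. Use DOPC:DOTAP:DPSH at 65:25:10 by mass, which should read around +38 mV at pH 7. Keep your volumes and stirring time as a starting point, and run bare vesicles and gold alone alongside. You want to see the Z-average up by 15–45 nm, a single population, and a plasmon peak about 10 nm to the red once you subtract the liposome spectrum.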